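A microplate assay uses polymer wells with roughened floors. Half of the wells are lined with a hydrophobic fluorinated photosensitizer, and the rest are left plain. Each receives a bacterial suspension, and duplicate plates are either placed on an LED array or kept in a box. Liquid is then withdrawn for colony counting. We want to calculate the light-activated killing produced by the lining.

Use unlit lined wells as the baseline. Independent losses add in L = log10(initial/final), so lit lined wells give killing + lamp damage + lining adhesion. Lit plain wells give lamp damage + polymer adhesion. A fluorinated lining can nearly eliminate adhesion, so subtracting plain wells can understate killing by the whole polymer term. Lit minus dark cancels each surface's own adhesion, leaving:

Killing = [L(lined, lit) − L(lined, dark)] − [L(plain, lit) − L(plain, dark)]

Evidence for reduced adhesion is limited, so check L(lined, dark). If it is substantial, count attached survivors too.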